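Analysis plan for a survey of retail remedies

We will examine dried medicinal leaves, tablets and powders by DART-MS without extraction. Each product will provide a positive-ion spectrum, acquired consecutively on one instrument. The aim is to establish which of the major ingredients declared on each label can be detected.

Every specimen will be measured inside a twice-folded filter-paper cone, clamped closed and mounted with its tip on the gas axis. Direct exposure can heat-damage leaves and tablets, and all three materials can shed into the instrument, so one product's ingredients could be credited to another. Enclosure prevents visible contamination and heat damage, although signal-to-noise usually falls. Empty cones will bracket each measurement. Ingredients seen in the specimen but absent from those blanks will be scored as detected, and missing declared ingredients will be sought by a more sensitive method.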